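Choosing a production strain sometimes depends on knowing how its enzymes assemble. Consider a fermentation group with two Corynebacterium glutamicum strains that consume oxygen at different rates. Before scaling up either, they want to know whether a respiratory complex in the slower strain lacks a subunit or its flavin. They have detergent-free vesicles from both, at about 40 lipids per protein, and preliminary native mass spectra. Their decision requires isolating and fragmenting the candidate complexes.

The usual first move is to exclude glycerol and borrow a strong liposome supercharger. Yet these crowded vesicles have roughly twentyfold less lipid to shed, and aggregation can stop the spray before fragmentation establishes composition. Instead, spray both samples at about 300 μg/mL protein in 500 mM ammonium acetate with 5% (v/v) glycerol, which stabilizes membranes and mildly supercharges. Evidence is narrow, so check against glycerol-free aliquots for more resolved complexes and signal lasting about 2,000 microscans. Only then compare subunits and flavin between strains, remembering that an undetected complex may still be present.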